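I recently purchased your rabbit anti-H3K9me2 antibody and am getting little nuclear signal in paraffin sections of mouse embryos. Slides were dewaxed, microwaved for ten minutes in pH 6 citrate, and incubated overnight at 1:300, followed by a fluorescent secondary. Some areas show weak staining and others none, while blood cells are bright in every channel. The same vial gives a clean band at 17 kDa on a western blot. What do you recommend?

Insufficient or uneven antigen retrieval is the likeliest cause. The western suggests the vial is active, and the bright blood cells are autofluorescence.

1. On adjacent sections, compare citrate with Tris-EDTA pH 9, each for 20 minutes at 95 to 100°C, then cool for 30 minutes. Use charged slides and keep them submerged.
2. Residual wax or drying also causes patchiness, so use three five-minute changes of fresh xylene and keep sections wet afterwards.
3. Permeabilise with 0.3% Triton X-100 for 15 minutes, and compare 1:100 with 1:300.
4. Use a far-red secondary and include a no-primary control.

If signal remains weak, suspect overfixation and try pressure-cooker retrieval or tyramide amplification. Fix future embryos for no more than 24 hours. Expect fairly diffuse nuclear staining, without strong chromocentre foci.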